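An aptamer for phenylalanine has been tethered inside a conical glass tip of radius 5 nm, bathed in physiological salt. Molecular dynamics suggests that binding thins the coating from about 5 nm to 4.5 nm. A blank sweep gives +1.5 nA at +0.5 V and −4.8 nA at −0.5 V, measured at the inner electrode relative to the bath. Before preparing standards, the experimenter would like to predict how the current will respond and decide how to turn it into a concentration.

Any pair of opposite-bias current magnitudes can be written as

I_high = M·k and I_low = M/k,

where M describes overall conduction and k, greater than one, describes rectification. For small changes,

ΔI_high/I_high ≈ ΔM/M + Δk/k,

ΔI_low/I_low ≈ ΔM/M − Δk/k.

Choosing the larger current assumes that binding changes only M. However, the coating is a charged, permeable layer, and thinning it from h0 to h concentrates its charge to ρ = ρ0·h0/h. This increases k. Crowding is also thought to slow ions, represented by a layer diffusivity D = D0·h/h0. This decreases M.

The two terms therefore have opposite signs. When their sizes are similar, they cancel in I_high and add in I_low. **The response should be read on the low-current branch, where contraction lowers the current.** Expansion flips both signs and raises it.

The procedure follows from this.

1. Locate that branch. Here r = log10(|I(+V)|/|I(−V)|) = log10(1.5/4.8) ≈ −0.5, consistent with successful coating, and the low branch is positive.
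2. Establish the direction of switching. The simulation indicates contraction, which a frequency rise on a quartz crystal microbalance would support. Target charge cannot settle it.
3. Confirm that the radius is near the layer thickness, as it is here. In a much wider tip, most ions bypass the layer.
4. For a transport calculation, use both ρ ≈ 1.11ρ0 and D = 0.90D0. Omitting the second understates the fall, which should be of order ten percent.
5. Sweep every standard and calibrate ΔI/I_blank at +0.5 V empirically. The curve may level off long before the solution dissociation constant.
6. Verify that r decreases, the negative branch stays nearly level, and a scrambled coating is unresponsive.

Nothing in the algebra forces exact cancellation. The diffusivity rule is assumed, the model is qualitative, and experimental support is limited, so inspect both branches for each new geometry, buffer or surface charge.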